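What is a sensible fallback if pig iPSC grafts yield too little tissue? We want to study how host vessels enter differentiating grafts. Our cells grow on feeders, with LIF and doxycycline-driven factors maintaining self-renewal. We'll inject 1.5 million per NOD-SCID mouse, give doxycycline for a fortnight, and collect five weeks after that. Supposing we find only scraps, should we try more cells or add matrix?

Best answer: Both fixes assume a failure to engraft. Yet whenever support ends long before you look, something that took and then regressed can resemble something that never took. Here the support is doxycycline. Well-established pig grafts can shrink to half their diameter a week after it stops, probably from lingering transgene dependence, so you might blame the injection for a loss that came later.

I would change the schedule first, ideally now. Keep 2 mg/mL doxycycline in the water until a tumor is nearly 10 mm, humane limits permitting. That takes around seven weeks, on the thin evidence available. Only then withdraw it, taking daily measurements. Collect a week later, by which point markers of all three germ layers can be detected, or immediately if the graft halves in width or is down to 5 mm.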